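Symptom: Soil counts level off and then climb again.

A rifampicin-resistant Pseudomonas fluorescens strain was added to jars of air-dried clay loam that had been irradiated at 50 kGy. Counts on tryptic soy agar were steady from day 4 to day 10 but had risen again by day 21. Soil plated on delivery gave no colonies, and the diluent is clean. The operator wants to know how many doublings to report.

Possible cause: The late colonies may be soil organisms that survived irradiation. Drying generally increases radiation tolerance, and bacteria such as Deinococcus can withstand very high doses. A handful of cells can go undetected on delivery, then reach millions per gram by feeding on dead biomass in wet soil. They inflate the count and may also suppress your strain. Clean technique cannot remove them. There is little evidence on how common this is, so confirm the diagnosis.

Diagnosis: Test representatives of every colony type on the existing plates by strain-specific PCR. Also moisten leftover soil, incubate it uninoculated for 21 days and plate it periodically. Pink or red colonies hint at Deinococcus but do not identify it. Until you have checked, report the totals only as upper bounds.

For the next run:

1. Screen each batch by moist incubation and repeated plating. Hold plates for a week or longer.
2. If anything grows, autoclave the soil in its final containers within a few days of inoculation, then screen again. Start with 20 minutes at 123°C for about 50 g of moist soil in a 500 mL bottle. Heat alters soil chemistry, so give all containers the same cycle.
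3. Keep replicate uninoculated containers under identical conditions. Plate them on every sampling day, especially the last, and state the detection limit. This reveals regrowth that a delivery test misses.
4. Add washed cells, measure day-zero recovery and follow counts to the plateau.
5. Plate with and without rifampicin, verifying that control soil yields nothing on the antibiotic.
6. Report doublings as log2(fN/N0), where N is the total count, f the fraction confirmed as your strain and N0 its day-zero count. Express both counts per gram of dry soil.

With blank controls and confirmed colonies, ordinary agar is adequate and the soil needs no further treatment.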